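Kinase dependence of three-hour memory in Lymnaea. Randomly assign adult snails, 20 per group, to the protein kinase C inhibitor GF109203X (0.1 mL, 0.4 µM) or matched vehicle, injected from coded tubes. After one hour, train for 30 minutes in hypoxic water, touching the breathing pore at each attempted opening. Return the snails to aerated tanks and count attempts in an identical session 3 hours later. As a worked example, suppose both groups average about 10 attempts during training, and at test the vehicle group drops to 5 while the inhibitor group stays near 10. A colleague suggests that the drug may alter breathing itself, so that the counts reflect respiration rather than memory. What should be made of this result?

Your colleague's idea is testable against the training counts. Both groups made about 10 attempts an hour after injection, so the drug was not noticeably altering hypoxic breathing then. To hide an intact memory, it would have to do nothing during training and then roughly double breathing drive three hours later. That is possible but unlikely after a single small dose, and general sickness or sedation would tend to lower the count.

The needle, solvent, hypoxia and touches are shared by both groups, and the vehicle animals show that these still permit memory. The inhibitor itself can hit other kinases, including RSK and GSK-3, but 0.1 mL of 0.4 µM diluted into a snail gives very roughly 20 to 40 nM. That is around its potency against PKC and low enough to make those targets less likely explanations.

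I would read the result as GF109203X impairing three-hour memory, supporting a requirement for PKC. Compare the change in attempts directly between groups, and cite the matched training counts in answer to your colleague. Because the drug was given before training, the experiment does not separate effects on learning, consolidation and recall.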